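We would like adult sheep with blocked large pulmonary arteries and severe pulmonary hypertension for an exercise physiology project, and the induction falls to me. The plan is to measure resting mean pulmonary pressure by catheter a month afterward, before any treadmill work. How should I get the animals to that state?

Combined insults may be unnecessary. In young male pigs, long silk alone sustains proximal obstruction and roughly 50 mmHg at four weeks. Its efficacy and safety in sheep are unproven, so it is my starting point.

I'll flush in 15–30 size 0, 15 cm strands singly per weekly session, going left, right, left and sparing the right cranial lobe. I'll stop above 40, 45 and 50 mmHg in turn, or sooner for falling output, mean systemic pressure under 60 mmHg or complete occlusion. Three sheep will go first, with four-week angiograms and pressures deciding whether we expand.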